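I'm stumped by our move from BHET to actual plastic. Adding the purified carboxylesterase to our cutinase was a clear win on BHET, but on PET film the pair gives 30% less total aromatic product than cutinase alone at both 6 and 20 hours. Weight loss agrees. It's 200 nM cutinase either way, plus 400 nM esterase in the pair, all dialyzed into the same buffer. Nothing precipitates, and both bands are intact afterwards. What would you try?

I'd try adding the esterase after the film digestion. It is most likely adsorbing to the PET and taking up space the cutinase needs. Film has very little surface, so 400 nM can be plenty to crowd it, whereas dissolved BHET involves no such competition. Interference can start at once, while clearing inhibitory MHET helps only once it would have built up, so 20 hours may be too early for a gain.

To test for crowding, soak film in 400 nM esterase for an hour at reaction temperature, rinse it, and transfer it to cutinase alone. Compare it with buffer-soaked film at 6 hours. Slower digestion points to surface blocking. Alongside, hold cutinase at 200 nM and try 0, 10, 25, 100 and 400 nM esterase, measuring TPA, MHET and BHET separately. Even low doses may trail at first, with an intermediate dose pulling ahead only late. This doesn't hold for every setup, so check total product at 6, 20 and 48 hours, and longer if the gap is closing.

If the soak does nothing, the competition may be readily reversible, or the esterase may be tying up cutinase in solution, though your BHET result makes that less likely. More film area at the same enzyme concentrations should ease surface competition but do little for binding in solution.

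If no dose works by your harvest time, digest with cutinase alone, remove the film, and treat the liquid with esterase under your BHET conditions. For one pot, keep the esterase on beads or inside a dialysis bag, so only soluble products reach it. Bear in mind that it will only boost film breakdown if intermediates are inhibiting the cutinase, so equal weight loss with cleaner TPA would be a success.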